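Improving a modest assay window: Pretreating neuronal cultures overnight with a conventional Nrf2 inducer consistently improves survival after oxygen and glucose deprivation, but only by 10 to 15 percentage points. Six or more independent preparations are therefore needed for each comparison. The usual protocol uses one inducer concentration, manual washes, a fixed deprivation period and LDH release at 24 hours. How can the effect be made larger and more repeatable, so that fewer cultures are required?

The best first step is to calibrate the insult, because protection is obscured when injury is too mild or too severe. Reducing variation matters as much as enlarging the effect.

1. Test 30, 60, 90 and 120 minutes of deprivation and choose the duration that kills 40 to 60% of vehicle-treated neurons. Then fix culture age and density.
2. Standardise the washes, since residual glucose and oxygen strongly affect injury. Use three gentle multichannel exchanges of warm, deoxygenated, glucose-free buffer, and monitor oxygen and temperature.
3. Optimise induction, for example with 0.5, 1, 2.5 and 5 µM sulforaphane for 24 or 48 hours, with and without re-addition at reoxygenation. Confirm it by Nqo1 qPCR.
4. Check astrocyte content, because they provide most Nrf2-mediated protection. If induction is weak, try cultures containing a consistent 10 to 20% astrocytes.
5. Express LDH as a fraction of each well's total after lysis, and confirm with NeuN counts, since glial LDH dilutes the neuronal signal.

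Start with a duration-by-dose grid in two preparations. Then fix the conditions and test fresh preparations, with four to six wells per group and analysis paired by preparation. A 20-point effect with a standard deviation of differences of 8 points needs about four preparations.

If protection stays modest despite strong induction, measure the stress gene Jun 8 hours after dosing. Electrophilic inducers such as tBHQ can themselves stress cortical neurons, although whether this limits protection here is uncertain. If Jun rises, try 5 to 250 nM CDDO-TFEA, and retest with whichever compound gives less Jun at equal Nqo1 induction. Otherwise, you may be at the biological ceiling. Save cultures by using 96-well plates with shared controls.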